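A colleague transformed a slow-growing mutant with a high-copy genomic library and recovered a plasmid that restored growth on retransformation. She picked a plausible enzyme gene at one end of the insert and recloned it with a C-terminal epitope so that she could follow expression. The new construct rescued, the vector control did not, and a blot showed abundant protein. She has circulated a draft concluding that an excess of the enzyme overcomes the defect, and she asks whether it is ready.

The draft makes a claim about the wild-type enzyme, yet neither plasmid is known to encode it. A gene cut short by the cloning site acquires a tail from the vector, and an epitope supplies another. If disturbing the terminus causes suppression, the subclone will repeat the artifact. A blot, a vector control and even an early nonsense mutation would all miss it.

She should begin by sequencing the two junctions to see whether the gene keeps its natural start and stop. Wherever its frame crosses into vector, she should translate to the next stop and note the lost and added amino acids. An almost intact gene still counts as a mutant.

The essential addition is an untagged, full-length clone from wild-type DNA, carried in the same backbone with its native promoter and 3′ UTR. Because rescue can depend on the medium, it belongs on the same plates as the library isolate, the tagged clone and empty vector. Similar rescue would justify her conclusion. Too little is known to predict how often this test fails, but the failure can be complete.

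A failure would not eliminate the candidate. She should then reconstruct the library allele exactly and also test the whole protein with an unrelated extension, holding promoter and 3′ UTR constant. Rescue by both would mean that different changes to the terminus suffice. Rescue by the library allele alone would call for testing the deletion and the added residues individually. No rescue by the reconstruction would send her back to the other insert DNA and the missing regulatory sequences.

To ask whether activity matters, she should introduce known inactivating substitutions into both the original plasmid and a construct that suppresses. If rescue disappears while protein abundance holds, catalysis is required.

For now, the draft can say that the tagged enzyme suffices. The final version should name the precise suppressing allele.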